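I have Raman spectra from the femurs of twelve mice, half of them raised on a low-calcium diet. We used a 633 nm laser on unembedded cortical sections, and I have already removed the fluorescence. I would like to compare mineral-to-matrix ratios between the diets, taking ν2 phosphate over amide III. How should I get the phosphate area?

Fit 375–500 cm⁻¹ with five non-negative Gaussians, and count only four as mineral. Start those at 420, 430, 450 and 460 cm⁻¹, with limited widths, and confine the fifth to 388–397 cm⁻¹. It accounts for an organic-matrix shoulder covering roughly 380–410 cm⁻¹. Your ν2 area is the sum of 1.0645 × height × full width at half maximum over the four phosphate components. Plain integration would count the shoulder as apatite, flattering the least mineralised femurs most, while a baseline anchored on it would remove real phosphate signal.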